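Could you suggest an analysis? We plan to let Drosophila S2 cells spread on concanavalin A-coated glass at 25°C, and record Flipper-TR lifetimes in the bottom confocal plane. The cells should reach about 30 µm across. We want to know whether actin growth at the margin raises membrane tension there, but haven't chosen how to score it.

Start with what else occupies the place you are measuring. When two populations share a coordinate, sorting by that coordinate merges them. In membrane simulations, for example, lipid-bound calcium and fully hydrated calcium can sit at one depth, so a depth profile can't tell you how much is bound.

Your marginal pixels probably combine adhered membrane with free membrane turning upward. In mammalian cells on glass, the adhered kind reads about 0.25 ns shorter, and there is a 1–2 µm high-lifetime rim even with actin stopped. Fly cells need checking, but you could easily credit that rim to actin.

Score the shape of the profile over at least 10 µm. Protrusive tension should give a roughly linear fall continuing past the rim. Repeat in equally spread cells with actin arrested, starting from 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and confirming that their edges stop. Take the rim width from where that profile flattens, and subtract it from the untreated one.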